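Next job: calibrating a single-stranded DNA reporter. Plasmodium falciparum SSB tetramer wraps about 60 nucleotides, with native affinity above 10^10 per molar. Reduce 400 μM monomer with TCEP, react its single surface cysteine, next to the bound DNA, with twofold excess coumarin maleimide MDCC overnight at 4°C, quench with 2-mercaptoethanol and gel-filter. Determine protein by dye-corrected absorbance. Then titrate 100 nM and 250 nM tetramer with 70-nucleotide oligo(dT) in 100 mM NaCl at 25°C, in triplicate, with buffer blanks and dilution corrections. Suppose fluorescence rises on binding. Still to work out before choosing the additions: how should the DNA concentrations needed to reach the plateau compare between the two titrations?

The native dissociation constant is below 0.1 nM, at least a thousandfold below either protein concentration, so I expect essentially all added DNA to bind until the tetramers are full. A 70-mer accommodates one tetramer wrapping about 60 nucleotides, making the endpoint one oligonucleotide per tetramer.

Could four coumarins beside the DNA path obstruct binding? They might weaken it, but the dissociation constant would have to approach roughly 10 nM, a loss of a hundredfold or more, to round the curves enough to blur the comparison. That seems unlikely for small surface dyes against such an extensive interface, especially with oligo(dT) in 100 mM NaCl. A tenfold loss would barely move either breakpoint.

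I also consider whether the active protein concentration differs from the absorbance estimate. An error of roughly 10–20% is plausible, but with one stock it shifts both endpoints proportionally and leaves their ratio intact.

The 250 nM titration should therefore need about 2.5 times as much DNA, reaching its plateau near 250 nM oligonucleotide versus 100 nM (17.5 versus 7 μM nucleotides). I would add 10 nM steps up to about 200 nM for the lower concentration and 25 nM steps up to about 500 nM for the higher, taking each endpoint where the initial rise intersects the plateau. The normalised curves should nearly coincide when plotted against DNA per tetramer.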